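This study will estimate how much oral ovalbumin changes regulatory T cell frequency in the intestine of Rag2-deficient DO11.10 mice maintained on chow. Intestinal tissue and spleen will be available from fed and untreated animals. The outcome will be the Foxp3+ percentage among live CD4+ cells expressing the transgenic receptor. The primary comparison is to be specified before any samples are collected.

The intestinal baseline will be measured directly. Without ovalbumin, chow-fed mice of this genotype can show gut Foxp3+ percentages above those of wild-type mice, despite absent thymic and sparse splenic Tregs. A splenic or zero baseline could therefore inflate the treatment effect. As results are mixed across laboratories, gut and spleen will first be compared in this colony's untreated animals. At each intestinal site, the primary estimate will be the fed group's mean minus that of untreated mice on the same base diet, reported with a confidence interval.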